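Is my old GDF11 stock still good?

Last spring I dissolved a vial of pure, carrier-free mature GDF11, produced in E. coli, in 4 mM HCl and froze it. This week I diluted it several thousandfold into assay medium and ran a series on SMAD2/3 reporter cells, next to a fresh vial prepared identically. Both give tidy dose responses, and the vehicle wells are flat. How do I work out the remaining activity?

Interpolating against the fresh standard is the natural first move, and it is correct here. Use unsaturated wells, multiply by their dilutions, and divide the average by the old stock's nominal concentration to get the fraction remaining.

Acid causes trouble in partly purified conditioned medium, where it may activate host ligands that stimulate the same reporter. That situation calls for selective blockade with GASP1, a mock purification and confirmation by protease activation. Your pure, bacterially made protein carries no such ligands, and the vehicle is inactive, so use the number as calculated.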